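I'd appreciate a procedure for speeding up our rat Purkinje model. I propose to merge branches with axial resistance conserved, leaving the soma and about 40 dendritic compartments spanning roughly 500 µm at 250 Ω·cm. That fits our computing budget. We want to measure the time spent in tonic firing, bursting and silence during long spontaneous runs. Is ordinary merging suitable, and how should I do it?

Yes, it is suitable. The trouble with this kind of merging comes when a Purkinje tree is reduced to very few compartments. At three, the dendrites are much shorter and the tonic phase disappears, which calls for a long, thin active coupling compartment and refitted potassium accumulation. You are keeping about 40 over 500 µm at 250 Ω·cm, and at that size plain collapse preserves the cycle.

You can proceed as follows.

1. Save a reference run of the detailed model covering several cycles. Decide how you will identify the start and end of each phase, and use those definitions throughout.
2. Leave the soma unchanged and assign the branches to your 40 or so successive groups, keeping track of which represent smooth dendrite and which spiny.
3. Replace each group with one cylinder. From branch radii rᵢ and lengths lᵢ, its radius is √(Σrᵢ²) and its length is Σ(lᵢrᵢ)/Σrᵢ. Attach the chain directly to the soma and keep your resistivity.
4. Correct for lost membrane. Divide the original dendritic area by the new dendritic area to obtain C. Multiply dendritic capacitance, calcium shell depth, and the densities of channels, pumps and exchangers by that number. Recompute it if you alter any dimensions.
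5. If your model includes extracellular potassium accumulation, fit that separately against the reference tonic duration. A sensible first value is the old rate coefficient divided by C.
6. Do the routine validation by comparing all three phases with the reference, then applying the same perturbation, such as sodium-potassium pump block, to each version.

An added coupling compartment would give you another length to tune with no missing mode to recover. Go ahead with the ordinary 40-compartment reduction and use it for your long runs.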